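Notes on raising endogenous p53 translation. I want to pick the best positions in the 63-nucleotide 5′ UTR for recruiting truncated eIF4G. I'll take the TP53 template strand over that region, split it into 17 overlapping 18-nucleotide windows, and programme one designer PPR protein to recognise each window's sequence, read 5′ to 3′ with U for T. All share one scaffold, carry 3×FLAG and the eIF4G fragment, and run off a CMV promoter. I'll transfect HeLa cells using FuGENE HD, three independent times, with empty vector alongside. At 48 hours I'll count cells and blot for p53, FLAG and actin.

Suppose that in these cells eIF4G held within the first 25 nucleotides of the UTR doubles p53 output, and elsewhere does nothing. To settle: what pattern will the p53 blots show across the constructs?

I'll start with the spacing. Seventeen 18-nucleotide windows across 63 nucleotides means steps of about three, so roughly three windows lie wholly within the first 25, with a few more straddling the boundary. Those should double p53, provided the proteins land there.

Could something run out or hide a doubling? TP53 mRNA is probably present at tens of copies per cell, against very roughly 100,000 or more copies of a CMV-driven protein, so supply is ample. HPV E6 keeps the p53 half-life in HeLa to tens of minutes, but the steady state should still follow synthesis and settle well before 48 hours. If half the cells are transfected, a doubling becomes about 1.5-fold, which is modest but visible.

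That leaves binding. RNA structure might block the odd site, but I need to check what these proteins are programmed to see. A PPR protein binds single-stranded RNA containing the very sequence its repeats specify. The template strand, read 5′ to 3′ with U for T, is the reverse complement of the mRNA. Where the message reads 5′-GUCUAG-3′, for example, I would be programming 5′-CUAGAC-3′. That would suit an antisense oligo, which base-pairs, but it gives a PPR the wrong target. I'd expect only about four or five of 18 positions to match by chance, and neither abundant protein nor a partly self-complementary UTR is likely to make up the difference. This affects all 17 constructs.

So I expect flat p53 blots, with every construct at about the empty-vector level relative to actin, even though FLAG confirms expression. The responsive first 25 nucleotides would be missed because eIF4G was never tethered there. I should redesign the windows from the coding strand, read 5′ to 3′ with U for T. Then the three or so most cap-proximal constructs should raise p53 by up to twofold, depending on transfection efficiency.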